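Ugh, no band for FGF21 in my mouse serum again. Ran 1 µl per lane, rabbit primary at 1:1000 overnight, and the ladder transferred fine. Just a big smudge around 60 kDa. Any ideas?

There is almost certainly too little FGF21 to see, so switch to an ELISA. Fed mouse serum contains roughly 0.1 to 1 ng/ml, which puts a picogram or less in your lane, below what an ordinary western detects. The smudge is most likely albumin, perhaps with IgG heavy chain. FGF21 runs at around 20 to 25 kDa, and loading more serum will only worsen the smudge.

1. Use a mouse-validated sandwich kit, such as the R&D Systems mouse/rat Quantikine. Run duplicates and check the volume before bleeding, as kits typically need 10 to 50 µl per well.
2. Include serum from a mouse fasted for 24 hours or fed a ketogenic or low-protein diet as a positive control. If that reads high and your samples read low, your levels really are low.
3. Collect at a consistent time and feeding state, since both affect FGF21, and freeze single-use aliquots.

If you need a band to establish size, first blot 10 pg to 10 ng of recombinant mouse FGF21, with and without 1 µl of serum. A blank at 10 ng points to the antibody or detection reagents. If it works, immunoprecipitate from 200 to 500 µl of pooled, induced serum and use a conformation-specific secondary, because antibody light chain runs almost on top of FGF21.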